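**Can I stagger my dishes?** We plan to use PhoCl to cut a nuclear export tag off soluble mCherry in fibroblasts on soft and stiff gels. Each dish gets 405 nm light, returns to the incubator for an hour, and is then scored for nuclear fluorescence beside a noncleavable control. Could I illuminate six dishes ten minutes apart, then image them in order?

**Best answer:** Your timetable depends on fragments parting after illumination. That gets risky when a design needs separation within seconds and counts on tension to deliver it. In talin, for unknown reasons, neither PhoCl nor PhoCl2c collapses cells even under intense light. That job calls for the noncovalent AsLOV2-Zdk2 pair, preferably V416L, which bears load for minutes in darkness and lets go under weak 458 nm pulses.

Your cargo, however, is soluble and has an hour to get free. Unloaded PhoCl fragments separate by themselves over minutes, and shedding a localization tag is an established use. Nothing here relies on a pull to hurry things along.

Stagger the six dishes as planned, alternate soft and stiff gels, and image each one sixty minutes after its exposure.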